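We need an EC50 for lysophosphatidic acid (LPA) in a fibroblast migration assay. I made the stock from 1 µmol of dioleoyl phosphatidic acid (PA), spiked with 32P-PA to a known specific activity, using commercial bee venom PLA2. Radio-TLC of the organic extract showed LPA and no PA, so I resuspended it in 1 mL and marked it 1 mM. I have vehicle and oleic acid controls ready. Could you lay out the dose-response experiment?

Measure the LPA in that stock before making any dilutions, because an error there passes straight into the EC50. Your 1 mM assumes that every PA molecule became LPA and stayed that way. Commercial bee venom PLA2 can also strip phosphate from LPA, apparently through a phosphatase impurity. The resulting monoolein remains in the extract without a label, and the freed 32P washes out, so the scan still looks perfect.

1. Chromatograph a known volume, count the LPA band and divide by the PA's decay-corrected specific activity. Surviving LPA keeps that specific activity. A phosphate assay on the band also works.

2. Check what else the cells would receive. Run stock beside monoolein, diolein and oleic acid in hexane/diethyl ether/acetic acid (60:40:1), then visualise with primuline. Diolein would point to dephosphorylation of PA as well.

3. Trace any shortfall with a pilot time course using the same enzyme lot and an enzyme-free blank. Count the input and both layers, pulling aqueous LPA into butanol before counting phosphate. The fraction dephosphorylated is f = (digest phosphate − blank phosphate) / input, all in counts. If everything passed through LPA, at most 1 − f of the PA survives as LPA. This side reaction has only been described qualitatively, so you need your own value.

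4. If monoolein is present, purify the LPA by preparative TLC, stain a sample again and remeasure the concentration. Your oleic acid control cannot account for effects of monoolein. For future batches, reduce the time or enzyme, or buy a purer grade.

5. Prepare half-log dilutions from the measured stock, covering baseline through maximal migration. Keep the carrier constant, include vehicle wells, and match the oleic acid control to whatever fatty acid remains.

6. Fit a sigmoidal curve to migration against log concentration, and repeat in independent experiments. Using the nominal concentration for a depleted stock would inflate the EC50 and make LPA seem less potent.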